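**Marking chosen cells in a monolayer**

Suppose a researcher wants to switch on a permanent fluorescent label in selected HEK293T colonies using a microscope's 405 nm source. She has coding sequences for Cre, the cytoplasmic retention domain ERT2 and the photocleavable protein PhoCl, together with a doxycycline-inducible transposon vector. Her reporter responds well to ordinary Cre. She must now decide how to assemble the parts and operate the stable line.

Place full-length Cre first, leaving its N-terminus free, and follow it with one PhoCl and two ERT2 domains joined by about seven glycine-serine residues. Both anchors then depart with one cleavage.

Putting PhoCl and ERT2 on each side looks more secure, but can yield stable cells that photoconvert and never detectably recombine. For illustration, if one site in five separates, two independent sites free only one enzyme in twenty-five. The mechanism remains unsettled and the evidence narrow, so judge any build by reporter switching.

Tandem anchors leak less than one, but expression must still be low and brief. Sort by induced green fluorescence before introducing the reporter, and try 2-10 nM doxycycline for 24 hours. Upon washout, deliver three 30-second violet pulses at 0.5 mW/mm², separated by four hours.

Five or six days later, count switched cells given neither treatment, each alone, or both. Subtract the untreated fraction from the doubly treated and doxycycline-only fractions, then divide the first difference by the second. Prefer the largest ratio that provides a workable yield.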